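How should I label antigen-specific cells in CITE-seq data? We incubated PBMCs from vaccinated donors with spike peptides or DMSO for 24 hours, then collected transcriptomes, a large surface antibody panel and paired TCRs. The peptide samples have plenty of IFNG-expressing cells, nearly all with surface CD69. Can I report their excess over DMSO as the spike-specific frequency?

That would overcount. By 24 hours, genuine responders' IFN-γ has prompted NK, γδ and MAIT cells to make their own, and they may be most of your positives. They display CD69 too, and remain unprovoked in DMSO, so both filters fail.

Keep CD3+ T cells, drop γδ cells, and drop MAIT cells using Vα7.2 (TRAV1-2) together with high CD161. Then score IFNG within the remaining CD4 and CD8 cells and subtract identically filtered DMSO. The bias in transcript counts is uncertain, so tabulate positives by lineage. In future, harvest at about eight hours.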